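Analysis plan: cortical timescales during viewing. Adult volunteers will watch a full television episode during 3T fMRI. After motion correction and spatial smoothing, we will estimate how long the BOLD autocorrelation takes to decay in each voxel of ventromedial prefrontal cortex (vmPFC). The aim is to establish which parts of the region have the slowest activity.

Weak signal will not be assumed to make estimates conservative. In such data, voxels with lower temporal signal-to-noise ratio (tSNR) tend to decay more slowly. Whether this reflects artifact or slower cortex is unsettled. Since results differ between labs, we will plot decay time against tSNR (mean before denoising divided by temporal standard deviation) for every participant. If the relation is consistently negative, we will regress decay time on tSNR across voxels. Adjustment may remove real differences, so we will report both maps and base our conclusions on features they share.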